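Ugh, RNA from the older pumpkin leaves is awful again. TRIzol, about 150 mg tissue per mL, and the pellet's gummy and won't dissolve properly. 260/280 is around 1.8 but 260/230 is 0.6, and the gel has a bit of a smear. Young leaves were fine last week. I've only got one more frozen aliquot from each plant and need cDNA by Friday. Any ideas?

That sounds like polysaccharide carryover from overloaded TRIzol, perhaps with some degradation. Keep the last aliquots frozen while you try this:

1. Rescue the existing pellets. Warm in extra water at 55 °C for 10 minutes, spin, and precipitate the supernatant with 2.5 M LiCl overnight at 4 °C. Spin cold and wash twice with 75% ethanol. If the rRNA bands are sharp and 260/230 approaches 1.8, make cDNA.
2. Otherwise, re-extract, practising on a spare old leaf. Use 50 mg per mL, spin out debris before chloroform, and precipitate with 0.25 mL isopropanol plus 0.25 mL of 0.8 M sodium citrate/1.2 M NaCl per mL TRIzol.
3. If that's still gummy, use CTAB with PVP, followed by LiCl.

Grind each aliquot under liquid nitrogen and split it, so you get two attempts.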